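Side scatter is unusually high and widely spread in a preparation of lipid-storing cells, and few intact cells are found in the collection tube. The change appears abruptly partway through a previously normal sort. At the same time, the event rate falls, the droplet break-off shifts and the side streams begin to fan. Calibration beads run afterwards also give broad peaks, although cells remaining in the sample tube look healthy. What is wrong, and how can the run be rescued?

This is almost certainly a partial nozzle clog. A distorted jet explains the scatter, lower event rate and fanning, while the shifted break-off invalidates the drop delay, so cells miss the tube. Broad bead peaks confirm an instrument fault. An air bubble is the runner-up, especially if the sheath ran low.

Stop sorting, put the sample on ice and set the collection tube aside, since its purity is now suspect. Let aerosols clear, then backflush and restart the stream. If that fails, remove the nozzle, sonicate it in clean water for about a minute if the manufacturer allows, and inspect it under a microscope. Dry the deflection plates with the voltage off. If the nozzle is clear, check the sheath level, purge the filter and flow cell of air, and try a spare nozzle and seal.

Resume only when the break-off is stable, bead peaks are tight and you have reset the drop delay. Refilter the cells through 40 to 50 micron mesh, dilute them, and add DNase I at about 50 micrograms per ml in magnesium-containing buffer if they are stringy. Use a 100 micron nozzle, or 130 for large cells.

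Check a short test sort under the microscope, then collect into a fresh tube. The earlier collection can be re-sorted if cells are scarce.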